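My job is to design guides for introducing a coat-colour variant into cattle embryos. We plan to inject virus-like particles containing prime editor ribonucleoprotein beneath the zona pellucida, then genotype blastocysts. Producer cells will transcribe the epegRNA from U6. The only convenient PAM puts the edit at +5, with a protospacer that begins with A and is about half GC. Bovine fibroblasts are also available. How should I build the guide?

Each embryo will get a tiny amount of finished reagent, with no template for making more. Wherever that is true, I can't rely on time and abundance to make up for a slightly compromised component.

My reflex with that A would be to put a G in front for the promoter's sake. But in cultured cells treated with these particles, doing so can cost three- to fivefold at some targets, probably in part because an already limiting guide loads worse. Embryos lie outside that evidence, so this is only a suspicion. Still, any deficit in packaging would travel with the particles, and I could waste embryos and conclude that they resist this delivery route.

I'll therefore make two 20-nucleotide spacers, one starting with the native A and one with G swapped in, and inspect the vector junctions for a stray G. The 21-mer will serve only as a comparator. I'll prepare all three together, titrate matched particle doses on fibroblasts, and sequence three days later. Then I'll compare the better 20-mer with the long version in a small embryo pilot, below saturation, to see whether any advantage carries over.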